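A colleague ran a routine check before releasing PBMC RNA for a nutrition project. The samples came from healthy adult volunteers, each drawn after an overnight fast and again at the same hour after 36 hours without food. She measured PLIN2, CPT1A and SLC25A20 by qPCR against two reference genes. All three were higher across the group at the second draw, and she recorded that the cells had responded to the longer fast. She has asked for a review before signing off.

Her choice of controls and her reading are appropriate.

These PPARα targets cause trouble when they are carried over to PBMCs from mice fasted for 24 hours. There, Cpt1a and Slc25a20 fail to rise clearly and Plin2 decreases, so the response is confirmed through lower Srebf1, Insig1 and Scd1 in the SREBP-1 pathway. Her cells came from people. In human PBMCs, the fatty acids released by fasting activate PPARα, and increases in her three genes are the expected result.

Sign-off therefore needs only the ordinary checks.

1. She should confirm that the tubes are correctly paired by volunteer and that both draws were processed in the same way.

2. She should check that the targets amplified within the reliable range of each assay, that the negative controls were clean and that the reference genes were stable between draws.

3. Her spreadsheet should subtract mean reference Ct from target Ct to give ΔCt, then subtract the overnight ΔCt from the 36-hour ΔCt to give ΔΔCt. A value of 2^(−ΔΔCt) above one indicates induction.

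4. She should summarize the paired changes across the group with confidence intervals. Results for fasting markers are mixed between laboratories, so she should take the size and consistency of the response from her own measurements.

5. She should compare the result with independent evidence of fasting. Glucose and insulin should be lower at the second draw, and β-hydroxybutyrate should be higher. This also checks that the markers track fasting in her hands.

6. Her record should describe a response in bulk PBMCs, since this assay cannot separate changes within cells from changes in the mixture of cells.

If those checks are satisfactory, her conclusion stands and she can release the RNA without running another panel.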